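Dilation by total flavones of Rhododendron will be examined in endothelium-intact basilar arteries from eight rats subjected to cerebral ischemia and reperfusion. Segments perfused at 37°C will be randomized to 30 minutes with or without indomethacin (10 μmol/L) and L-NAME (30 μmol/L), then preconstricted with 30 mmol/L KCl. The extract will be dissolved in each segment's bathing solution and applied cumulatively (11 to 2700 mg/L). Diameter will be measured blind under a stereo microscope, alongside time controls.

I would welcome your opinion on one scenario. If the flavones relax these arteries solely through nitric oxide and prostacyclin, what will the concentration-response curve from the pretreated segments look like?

The signal begins with endothelial nitric oxide and prostacyclin, passes to smooth muscle, and ends as a diameter change relative to preconstriction. At the source, 30 μmol/L L-NAME may leave a little nitric oxide synthesis, while indomethacin should remove nearly all prostacyclin production. Preserving substantial dilation would require much more escape than is likely after 30 minutes of pretreatment.

Cumulative additions could wash out the inhibitors or dilute the KCl, producing false relaxation. However, the extract is dissolved in each segment's own bathing solution, so these concentrations hold, provided the inhibitors remain in that solution. Even the highest dose adds only roughly 5 to 10 mOsm/L, too little to cause major dilation.

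At the final measurement, loss of basal nitric oxide may deepen the constriction. Expressing dilation against each segment's own preconstriction largely accommodates this, and time controls capture fading tone.

The pretreated curve should therefore be essentially flat and close to its time control from 11 to 2700 mg/L, perhaps with a slight rise at the top, while untreated segments dilate with increasing concentration. The converse would not follow, because 30 mmol/L KCl suppresses dilation through hyperpolarization, so a flat curve alone would not exclude that pathway.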